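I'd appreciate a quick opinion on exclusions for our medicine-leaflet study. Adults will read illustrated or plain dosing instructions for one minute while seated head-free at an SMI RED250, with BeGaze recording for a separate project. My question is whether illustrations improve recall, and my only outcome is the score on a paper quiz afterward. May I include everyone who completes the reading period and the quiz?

Yes, you may. Extra exclusions matter when pupil size or gaze is analyzed from head-free RED250 recordings. Long gaps in those recordings are labeled as blinks, so BeGaze's tracking ratio can look excellent with roughly a third of one eye's signal absent.

Your outcome comes from a paper quiz, which stays complete whether or not the camera finds the pupil. Removing readers for long blinks would only discard valid scores. Include everyone who finishes, and compare recall between the two leaflets as planned.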